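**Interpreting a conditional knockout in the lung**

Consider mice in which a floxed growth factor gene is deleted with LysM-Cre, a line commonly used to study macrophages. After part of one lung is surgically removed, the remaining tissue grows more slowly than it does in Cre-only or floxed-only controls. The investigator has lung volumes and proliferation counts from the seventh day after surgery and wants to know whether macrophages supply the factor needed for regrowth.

Deletion can occur in any cell that expresses Cre, and it persists in that cell's descendants. LysM-Cre is active in macrophages, but also in neutrophils, many monocytes and some alveolar type 2 cells. Loss of the gene in any of these could contribute to slow regrowth. The standard controls cannot separate them, and a second floxed allele would share the same problem. Establish which cells the driver reaches before naming the source.

1. Cross the driver to a Cre-dependent reporter. A nuclear reporter makes closely packed cells easier to count.
2. Match the experiment's age, surgery and sampling day, and sample throughout the same lobes. Counts from spleen or resting lung may not apply.
3. Identify cells with the reporter channel hidden. Use morphology and independent markers, such as CD64 with MerTK for macrophages, Ly6G for neutrophils and pro-SPC for type 2 cells.
4. Calculate coverage for each type by dividing its labeled cells by all cells of that type.
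5. Calculate specificity by dividing labeled macrophages by all labeled cells. Excellent coverage can coexist with poor specificity. Compare cell totals with those expected for the tissue to catch missed populations.
6. Name every substantially labeled population in the conclusion. The supported claim is that the gene is required in LysM-Cre-targeted cells, followed by that list.
7. To narrow the claim, repeat the deletion with drivers that separate the candidates, verifying each in the same way. A defect that persists when the other populations are spared supports a macrophage requirement.

Labeling identifies candidates without proving that they cause the phenotype, and a reporter may recombine more readily than the gene of interest. Rescue alone does not locate the source either, because a secreted factor can work when supplied by cells that never normally make it.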